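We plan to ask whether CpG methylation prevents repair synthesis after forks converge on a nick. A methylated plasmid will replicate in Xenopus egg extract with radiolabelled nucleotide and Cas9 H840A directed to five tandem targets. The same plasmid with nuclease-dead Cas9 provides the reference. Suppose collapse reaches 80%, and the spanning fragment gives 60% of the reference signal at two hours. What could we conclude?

One preparatory step is being forced, with no milder setting for comparison. Beyond some point, extra force tends to bring interference of its own. Analysts who measure fluorine as gallium fluoride find that overheating the furnace lowers readings in calcium-rich samples, probably because calcium atoms then capture the fluorine. Our equivalent of heat is the number of nickase targets, and any repair that they suppress would be charged to methylation.

Each collapse breaks one of two daughters, so a collapsed fraction f leaves 1 − f/2 of the signal without repair. The supposed 60% is exactly that baseline. However, five tandem Cas9 targets give this outcome without added methylation, probably because the bound protein blocks repair. We could conclude nothing about methylation.

Rebuild with five same-strand Nb.BsmI sites between six tet operators. Nick, gel-purify, prebind Tet repressor for an hour, and include it in the extract. Then compare methylated and unmethylated plasmids, each against its own repressor-free control and measured baseline.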